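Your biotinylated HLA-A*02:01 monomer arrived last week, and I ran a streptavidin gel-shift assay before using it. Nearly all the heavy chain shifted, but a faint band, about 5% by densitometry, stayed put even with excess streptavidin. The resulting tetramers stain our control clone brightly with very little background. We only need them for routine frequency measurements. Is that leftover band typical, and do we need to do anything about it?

Yes, that's typical, and you don't need to do anything about it. A shift of about 95% is a very good result for enzymatic biotinylation, and preparations above roughly 90% are routinely used for tetramers. Bright staining of your control clone with little background confirms that the monomer is working as it should.

The leftover band is most likely heavy chain that escaped biotinylation or lost its tag to slight proteolysis. It can't bind streptavidin, so it takes up no sites in the tetramer and carries no fluorophore. Free monomer also binds TCRs too weakly to compete at staining concentrations, and it washes away. There is no reason to repurify or rebiotinylate, and a 5% correction to your streptavidin ratio is smaller than the usual error in measuring protein concentration.

Keep assembling the tetramers as you have been. Store the monomer in single-use aliquots at minus 80°C, and keep the tetramers at 4°C in the dark without freezing them, particularly PE or APC conjugates. Spinning them at top speed in a cold microfuge for five minutes before use removes aggregates that can look like rare positive cells.

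For the frequency measurements, titrate each batch once and use the lowest dose that gives full separation. Include a viability dye, a dump channel and an irrelevant-peptide HLA-A*02:01 tetramer to help set the gate. Aim for around 100 positive events where you can, which gives about 10% counting error. It's also worth freezing several vials of your control clone, so you can spike a little into negative PBMCs and check that later batches return the same frequency.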